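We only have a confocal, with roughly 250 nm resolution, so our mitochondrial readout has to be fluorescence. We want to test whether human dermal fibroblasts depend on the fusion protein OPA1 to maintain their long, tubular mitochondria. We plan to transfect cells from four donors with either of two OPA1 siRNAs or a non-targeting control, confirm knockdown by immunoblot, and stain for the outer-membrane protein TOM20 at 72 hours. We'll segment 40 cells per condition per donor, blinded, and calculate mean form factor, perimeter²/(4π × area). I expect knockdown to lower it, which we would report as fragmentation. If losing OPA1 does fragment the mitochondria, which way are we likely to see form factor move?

Form factor is 1 for a circle and rises with elongation or branching. A tubule 5 µm long with an apparent width of 0.5 µm scores about 3.6, whereas a 1 µm fragment of that width scores about 1.2. Geometry predicts a fall, so I need to see whether imaging could reverse it.

Blur at 250 nm widens tubules and rounds small objects, but my estimate already uses a blurred width, and the gap remains large. Blur can also join neighboring fragments into false chains, especially near the nucleus. Dermal fibroblasts are flat and widely spread, though, so much of their mitochondrial population lies in thin, resolvable cytoplasm. With a mean taken over objects, a few merged clumps should be outweighed by the many separate fragments.

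OPA1 fuses the inner membrane, while TOM20 marks the outer, so I could miss matrix compartments separating within a continuous envelope. But fission continues after OPA1 loss and divides both membranes. If the organelles fragment, TOM20 will show the pieces.

Could that surface label make the fragments look hollow? Small ones should appear filled, because an optical section roughly 700 nm thick includes their top and bottom membranes. However, OPA1 loss can also cause swelling, and fragments well over a micron across could segment as rings. With outer and inner radii of 0.8 and 0.4 µm, a ring scores 3 if both edges count, against 1 when filled. That could mask part of the decrease, specifically in the knockdown, so it is worth preventing.

I expect mean form factor to fall toward 1 with both siRNAs. I would go ahead, making sure that segmentation fills the hollow centers of individual mitochondria by the same rule in every condition.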